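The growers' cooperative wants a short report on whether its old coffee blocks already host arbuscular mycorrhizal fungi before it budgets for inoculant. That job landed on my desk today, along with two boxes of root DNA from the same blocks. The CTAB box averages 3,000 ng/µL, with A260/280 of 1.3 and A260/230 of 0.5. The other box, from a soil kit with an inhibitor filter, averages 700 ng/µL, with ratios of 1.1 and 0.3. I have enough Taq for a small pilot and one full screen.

My report depends on blank lanes not being extraction artefacts, since those could prompt a needless purchase. I will therefore pilot the kit box first. Choosing by absorbance would favour CTAB, but absorbance does not measure inhibition. Filtered coffee-root extracts can amplify with ratios this low, while somewhat better-looking CTAB preps can fail. The CTAB readings also imply about 150-fold dilution, so I could be facing too little target as well as inhibitors.

For a kit tube reading 700, reaching a nominal 20 ng/µL takes a 35-fold dilution. That figure probably flatters the DNA content, which a short, multicopy target should tolerate. I will amplify 2 µL in 25 µL with AMV4.5NF and AMDGR. A clear product around 300 bp, with nothing in the water control, clears a prep for use.

The supporting evidence is slim, so I will check failures by varying template in both directions and spiking with amplifiable DNA. After sequencing some bands, I can report where the fungi were detected. I cannot infer their abundance or whether inoculant would help.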